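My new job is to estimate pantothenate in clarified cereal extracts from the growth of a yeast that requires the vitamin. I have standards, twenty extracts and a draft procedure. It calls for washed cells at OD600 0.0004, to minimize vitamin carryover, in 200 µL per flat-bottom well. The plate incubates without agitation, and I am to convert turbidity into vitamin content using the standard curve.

What stands out is the tiny inoculum in a plate that stays still. Those cells will drop to the bottom and found separate microcolonies. Since the reader samples only some of that surface, equal growth can give unequal turbidity, which I would misreport as unequal vitamin content. A small Poisson error in cell number offers no protection. The gaps should also make readings too low, though I do not know by how much.

I will handle carryover by thorough washing, check it with vitamin-free wells, and aim for a confluent layer by starting log-phase cells near 0.01, as measured in a cuvette. That means 100 µL of cells at 0.02 plus 100 µL of double-strength standard or extract, mixed with three to six gentle strokes.

This density is unproven for my assay. I will bracket it using four wells per density, at both low and high vitamin levels, and view the floors a day later. I want the smallest inoculum that gives smooth coverage and matching growth curves before I use any extract.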